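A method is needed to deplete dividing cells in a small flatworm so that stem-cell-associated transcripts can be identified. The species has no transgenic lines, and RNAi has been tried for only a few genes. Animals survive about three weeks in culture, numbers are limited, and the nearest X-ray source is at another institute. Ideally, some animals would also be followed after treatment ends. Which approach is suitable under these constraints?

Hydroxyurea is the best fit because it is cheap, needs no genetic tools and can be washed out.

1. Pilot 0, 2, 10 and 20 mM with about five animals each, renewing daily for three to six days. Choose the mildest exposure that removes over 90% of EdU labelling while leaving animals intact.
2. Confirm cell loss by qPCR or in situ hybridisation for piwi or nanos homologues. Hydroxyurea stops DNA synthesis directly, so absent EdU alone does not prove depletion.
3. Collect at least three, preferably four, pools of five to ten animals per condition for low-input RNA sequencing. Use time-matched, equally fed controls, and split scarce animals between an early and a late harvest if possible. Stem-cell transcripts should fall before those of their progeny.
4. Keep some animals for EdU and marker checks two and seven days after washout, since surviving cells may repopulate. After long, high-dose exposure, juvenile liver fluke can resume growing while division stays low. Your species may differ, so expect candidate transcripts to rebound only if EdU and the markers do.
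5. Validate leading candidates by in situ hybridisation with EdU, because stress and germline loss also change expression.

If depletion is incomplete or lasting ablation is essential, arrange one irradiation trip, testing roughly 30 to 200 Gy, with sham controls travelling too. Some flatworms need fractionated doses. Histone H2B RNAi is a useful independent check if knockdown proves reliable. Transcripts lost under two methods are the strongest candidates.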